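Dear colleague,

A yeast genomicist would naturally assume that a catalogue's average describes its members. Averaged over catalogued unstable RNAs, DNA packaging shows a mild dip where transcription ends. Yet the dip comes mainly from a minority of entries, possibly misfiled stable RNAs, and confirmed members show no clear one.

A pharmacologist can be equally misled by a steady level of the messenger cAMP. Some receptors drive one pathway that raises it and another that lowers it, so a busy receptor looks idle. In neither field does the combined figure describe the contributors, which brings me to your first project.

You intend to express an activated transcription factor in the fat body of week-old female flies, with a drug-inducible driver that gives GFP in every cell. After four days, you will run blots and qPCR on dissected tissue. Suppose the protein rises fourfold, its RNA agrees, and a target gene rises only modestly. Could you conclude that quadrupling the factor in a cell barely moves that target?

You could not yet, because each assay merges many cells, and merging makes a strong response in a few look mild and universal. Responders would resemble those few catalogue entries, lending their feature to everyone. Unlike the receptor's second pathway, the other cells simply dilute, so there is nothing to block. In this tissue, a driver with uniform GFP can leave roughly three quarters of cells without detectable factor. You might call a target insensitive when it responds vigorously wherever the factor accumulates.

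Immunostain the factor itself in induced and uninduced females of the same age, on the same four-day schedule and dose. Add a nuclear stain so that negative cells count, set the threshold from the controls, and score each fly. Divide the bulk increase above baseline by the responding fraction, then add one. If a quarter respond, your fourfold becomes thirteenfold in those cells, assuming similar cell sizes and baselines and no change in the rest.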